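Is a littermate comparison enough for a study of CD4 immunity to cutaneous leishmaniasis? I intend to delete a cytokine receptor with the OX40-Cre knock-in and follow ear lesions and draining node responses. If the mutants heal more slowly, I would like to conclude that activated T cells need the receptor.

That conclusion could blame T cells for a keratinocyte defect. OX40-Cre recombines a Rosa26 reporter in healthy epidermis and hair follicles, so your receptor may disappear there too. Before infection, sort keratinocytes, T cells and B cells from carriers and Cre-negative littermates, and run quantitative PCR for deleted and intact alleles. B cells help reveal germline deletion, which a carrier's ear biopsy cannot prove. If keratinocytes show deletion, try mutant marrow in irradiated Cre-negative hosts first, alongside control marrow. Rely on intact littermates only if non-T cells in ear and node are spared.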